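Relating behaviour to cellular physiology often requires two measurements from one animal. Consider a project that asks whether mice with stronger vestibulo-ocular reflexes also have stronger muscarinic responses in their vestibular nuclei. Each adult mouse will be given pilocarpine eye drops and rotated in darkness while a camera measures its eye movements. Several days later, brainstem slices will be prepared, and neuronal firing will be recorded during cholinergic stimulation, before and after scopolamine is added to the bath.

The choice of eye drops depends on which drugs are in the animal during tracking. Pilocarpine is the standard means of keeping a mouse's pupil small in darkness. It proves insufficient when scopolamine has been given systemically, although this limitation is known from anecdote alone. For those experiments, adding topical brimonidine 0.2%/timolol 0.5% allows tracking in adults at 0.3 μg/g scopolamine. The investigator then pilots the combination and gives the same drops to every group, saline controls included.

In the present design, scopolamine touches only isolated brain tissue, days after the last eye recording. No living mouse receives a muscarinic antagonist, and the iris responds to pilocarpine in the ordinary way. Extra drops would bring further drugs that can be absorbed into the body, with no tracking problem for them to solve, and a pilot comparing regimens would serve no purpose.

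The appropriate procedure is therefore the standard one. Give every mouse pilocarpine alone on a consistent schedule, measure reflex gain in darkness, and relate each animal's gain to the responses of its slices.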